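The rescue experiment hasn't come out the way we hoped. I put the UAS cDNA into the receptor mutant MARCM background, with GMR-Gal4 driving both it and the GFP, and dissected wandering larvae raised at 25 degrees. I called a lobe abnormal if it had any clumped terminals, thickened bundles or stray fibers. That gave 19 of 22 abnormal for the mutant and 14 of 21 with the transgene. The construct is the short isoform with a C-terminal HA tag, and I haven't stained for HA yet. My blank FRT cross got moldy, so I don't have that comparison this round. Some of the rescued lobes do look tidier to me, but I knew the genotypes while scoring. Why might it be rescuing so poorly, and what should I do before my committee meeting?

My best bet is that all-or-none scoring is hiding partial rescue. Even normal lobes have stray fibers, and 86% versus 67% is inconclusive at these numbers.

Before the meeting, have someone code your existing images, then grade each defect separately, comparing similar clone sizes. Exclude Bolwig's nerve (the larval optic nerve), which can stay GFP-positive despite Gal80 and mimic a thickened bundle. It has no cell bodies in the disc, and clone-free preparations will show whether yours is labeled. Reset the blank FRT cross today for your baseline, and stain for HA alongside a no-transgene control.

Absent HA suggests an expression problem, so check the stock and try another insertion. HA confined to cell bodies suggests poor trafficking. If it reaches growth cones, try an untagged construct or the long isoform. GMR could also start too late or overexpress the receptor, which you can test with elav-Gal4 and the transgene in wild-type clones, respectively.

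Present the rescue as unresolved, with blind scores and the HA stain.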